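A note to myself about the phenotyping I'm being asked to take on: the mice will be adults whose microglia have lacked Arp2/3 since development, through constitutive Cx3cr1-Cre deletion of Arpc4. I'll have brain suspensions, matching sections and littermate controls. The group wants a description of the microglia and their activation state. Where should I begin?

In these mice, reactive microglia stay CD45-low and split into CD11b-high and CD11b-low populations. My habitual CD11b-high gate would lose one, and low CD45 won't mean the cells are resting.

I'll begin with live CD45-positive singlets, exclude CD3, CD19, Ly6C and Ly6G, and examine the whole CD11b axis beside the littermates. For sections, I'll check the microglial marker IBA1 against nuclear PU.1 in both genotypes before scoring CD11b inside IBA1-positive cells. My report will give each population's share and marker intensities, mouse by mouse.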